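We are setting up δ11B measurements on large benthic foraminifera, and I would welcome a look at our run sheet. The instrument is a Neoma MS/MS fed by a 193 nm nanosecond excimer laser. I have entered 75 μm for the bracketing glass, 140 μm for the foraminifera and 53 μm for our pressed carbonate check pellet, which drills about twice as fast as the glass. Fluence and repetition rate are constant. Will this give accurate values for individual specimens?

Your sheet has three beam diameters, and the foraminifera get about three and a half times the area of the glass. Expect that to make them read too high on this spectrometer, even though plasma loading would predict low values. Your pellet would probably miss the problem, because beams smaller than the standard's tend to cost precision without producing resolvable bias.

Use one diameter for all three materials, within 10 μm, and the same ablation mode. Equalising ablated mass helped on older instruments, but here even a fast pellet does best at the glass's diameter.

Try 75 μm on your lowest-boron specimen, looking for roughly 40 mV of 11B on 10^11 Ω amplifiers. If you need more, enlarge every beam together. Then verify that reference carbonates covering your specimens' texture and B/Ca agree with accepted values within combined uncertainty.

Support for the upward shift is still thin. To see it locally, keep the glass at 75 μm, run a homogeneous carbonate three times each at 53, 75 and 140 μm, and subtract the 75 μm mean from the others.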